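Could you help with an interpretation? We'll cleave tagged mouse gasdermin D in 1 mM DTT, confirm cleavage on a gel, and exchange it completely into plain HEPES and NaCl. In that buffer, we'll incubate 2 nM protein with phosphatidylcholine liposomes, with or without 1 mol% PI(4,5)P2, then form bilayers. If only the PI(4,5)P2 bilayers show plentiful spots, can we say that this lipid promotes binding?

Failed cleavage would be most people's first concern, but your gel covers that. I also looked for an additive that swamps the active molecule, since weak interactions then add up. Benzoate preservative can blunt a mouthwash antiseptic this way, probably by associating with it.

Your candidate would be DTT. At 1 mM it can suppress stable binding of nanomolar gasdermin D, though results are mixed and anyone incubating in it should check. They should also test whether the cysteines are already acylated, as they can be from E. coli.

However, your exchange removes the DTT before the protein meets lipid, and although that wouldn't restore any acyl groups lost during cleavage, both samples come from the same batch and would share the loss. So yes, that result would show that PI(4,5)P2 promotes membrane association. Go ahead as planned, reporting spots per area before any oligomer sizes.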